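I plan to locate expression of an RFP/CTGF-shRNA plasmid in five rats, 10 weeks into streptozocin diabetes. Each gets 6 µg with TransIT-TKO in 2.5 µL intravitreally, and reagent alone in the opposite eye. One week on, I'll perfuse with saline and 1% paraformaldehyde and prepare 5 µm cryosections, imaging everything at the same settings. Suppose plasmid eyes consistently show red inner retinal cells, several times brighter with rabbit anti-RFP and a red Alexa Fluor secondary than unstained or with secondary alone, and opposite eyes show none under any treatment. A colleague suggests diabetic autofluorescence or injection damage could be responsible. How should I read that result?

The signal begins as plasmid in the vitreous, where the inner retina is the nearest retinal surface. Transfected cells make RFP, fixation retains it while possibly dimming it, and antibodies add further red fluorescence wherever it remains.

Diabetic or fixation-induced autofluorescence could enter the same channel. However, it would be equally present in unstained sections and should appear in the opposite eye, which shares the diabetes and processing. It cannot explain a severalfold gain that requires the primary antibody.

Injection damage could add fluorescent macrophages or leaked rat IgG that binds the secondary. Yet the opposite eye received the same needle and reagent, and secondary alone gives no comparable gain. An artefact would require plasmid-specific injury that selectively captures the rabbit antibody and consistently dominates the signal. That is unlikely, and the weaker red signal without staining fits native RFP.

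The result should therefore be read as genuine reporter expression in inner retinal cells one week after injection, with the colleague's alternatives adequately addressed by the controls. Identifying the cell types would require co-staining, and CTGF knockdown would need its own measurement.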